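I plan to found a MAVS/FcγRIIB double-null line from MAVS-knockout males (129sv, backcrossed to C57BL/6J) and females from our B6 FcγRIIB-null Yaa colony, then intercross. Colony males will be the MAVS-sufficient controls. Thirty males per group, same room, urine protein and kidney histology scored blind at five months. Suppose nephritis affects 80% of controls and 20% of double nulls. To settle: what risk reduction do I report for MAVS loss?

Yaa is on the Y chromosome, so females from the Yaa colony cannot pass it on. Every male in the new line will inherit the ordinary Y of the MAVS-knockout founders, and intercrossing cannot restore Yaa. The colony controls all carry it.

That matters greatly, because Yaa duplicates Tlr7 and strongly accelerates lupus in FcγRIIB-null mice. Without it, males develop milder, later disease, so 20% versus 80% at five months could arise even if MAVS did nothing. Shared housing and blind scoring cannot separate the two genetic differences.

The arithmetic gives a 60 percentage point absolute reduction, or 75% relative, but I cannot report either as an effect of MAVS loss.

I will reverse the cross, mating FcγRIIB-null Yaa males to MAVS-knockout females, and keep Yaa sires throughout. Once the FcγRIIB deletion is homozygous, intercrossing MAVS heterozygotes will give MAVS-null and wild-type male littermates that all carry Yaa, and will also even out unlinked residual 129 background. The risk reduction should come from that comparison.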